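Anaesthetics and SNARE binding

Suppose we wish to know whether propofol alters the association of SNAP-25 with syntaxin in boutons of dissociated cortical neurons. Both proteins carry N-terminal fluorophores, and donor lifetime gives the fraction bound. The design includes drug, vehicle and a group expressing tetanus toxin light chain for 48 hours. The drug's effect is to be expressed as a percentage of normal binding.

A percentage change depends on its zero, which here must come from boutons expressing the donor alone. The tetanus group looks like a natural blank, since cutting VAMP2 abolishes FRET along the axon shaft. Its boutons, however, keep a bound fraction near 12–16%, and subtracting this would nearly double the apparent percentage effect. Report that signal separately as toxin-resistant FRET; it demonstrates neither binary complexes nor a capacity to release. With both groups referenced to donor-only boutons, calculate the effect as 100 × (drug − vehicle)/vehicle.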